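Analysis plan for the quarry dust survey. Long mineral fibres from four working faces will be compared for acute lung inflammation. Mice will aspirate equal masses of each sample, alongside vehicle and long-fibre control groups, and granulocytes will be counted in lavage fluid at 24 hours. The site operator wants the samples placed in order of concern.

We will check counts against histology, lavaging one lung and scoring its unwashed partner blind. Washes collect only free airspace cells, and long amosite can give fewer granulocytes than an equal mass of long silver nanowires despite worse lesions. That could reflect poor return from congested regions or accurate counts alongside other damage, perhaps with animal or dosing variation contributing. Our check will establish whether the quarry samples behave similarly. If the orders agree, we will rank by lavage. Otherwise we will try separate count and lesion rankings, leaving contradictory pairs unordered.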